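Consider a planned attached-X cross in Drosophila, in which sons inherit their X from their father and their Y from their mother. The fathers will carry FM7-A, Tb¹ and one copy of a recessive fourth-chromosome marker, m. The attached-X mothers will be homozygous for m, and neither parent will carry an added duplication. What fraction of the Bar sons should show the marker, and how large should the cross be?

Counting the balancer as one chromosome predicts one half. However, adult counts reflect both transmission and survival, and this balancer should be treated as an X;4 translocation. Ts(1) carries Bar and Tubby, while Ts(4) is an unmarked fourth bearing the X tip and rDNA.

An affected father needs Ts(4) to live, so his genotype is Ts(1)/Y; Ts(4)/m. Among his Ts(1) sperm, let a fraction p carry Ts(4) and 1 − p carry m. Every egg supplies m.

The first kind of sperm gives Ts(4)/m sons, which survive and do not show the marker. The second gives m/m sons, whose relative survival we call s. The marked fraction among living Bar sons is then

f = (1 − p)s / [p + (1 − p)s].

The m/m sons lack essential X-tip genes and die, so s = 0 and f = 0. Enlarging the cross cannot change that. Supplying the tip with Dp(1;f)1187 restores viability, but the yield isn't established and would need a pilot.

Before scaling up, try another X balancer and replace the fourth chromosomes to remove Ts(4).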